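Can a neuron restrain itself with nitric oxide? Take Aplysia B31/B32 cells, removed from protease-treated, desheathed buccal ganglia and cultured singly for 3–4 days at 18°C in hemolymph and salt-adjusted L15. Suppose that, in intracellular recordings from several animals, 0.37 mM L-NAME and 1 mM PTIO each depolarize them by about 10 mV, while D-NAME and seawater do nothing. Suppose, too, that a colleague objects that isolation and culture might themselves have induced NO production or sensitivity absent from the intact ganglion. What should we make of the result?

The obvious reading is that these cells make NO continuously and that it holds their membrane potential down. We get the same depolarization by inhibiting synthesis with L-NAME and by scavenging NO with PTIO, two chemically unrelated interventions, while the inactive enantiomer and seawater do nothing. With no neighbours in the dish, the neuron itself must be the source.

Our colleague's objection is biologically reasonable, since axotomy can increase NO synthase expression, and several days is long enough for that to happen. It would matter if we claimed that B31/B32 cells behave this way during normal feeding, for which we would need recordings in the ganglion. But we asked whether a neuron can restrain itself, and isolation is what lets us exclude other cells as the source. Even if culture had strengthened the pathway, the cell would still be making NO and responding to it.

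The reading therefore holds: an isolated B31/B32 neuron inhibits itself with its own NO, resting about 10 mV more negative than it otherwise would.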